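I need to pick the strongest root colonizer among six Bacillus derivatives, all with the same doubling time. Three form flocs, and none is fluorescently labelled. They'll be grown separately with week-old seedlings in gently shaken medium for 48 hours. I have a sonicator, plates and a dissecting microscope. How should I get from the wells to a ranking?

Faster growth might seem the obvious confounder, but your doubling times match.

The delicate decision is what to discard as background, because a rule that also rejects real material shortchanges the samples richest in it. One genome program, FALCON-Phase, trims sequence that won't align between parental copies, thereby understating how much they differ. Your rule would be "whatever rinses off", and that can include most of a floc former's thick biofilm. Your best strain could look mediocre.

So resist rinsing the flocs away. Dip every root slowly twice, photographing spares before and after. Sonicate six roots per strain until counts plateau, and calculate CFU/mm. Put another six colonized seedlings into fresh medium, each next to a sterile one, shake at about 90 rpm for 48 hours, and count the new roots likewise. If both rankings agree, take the leader. If they differ and shedding is heavy, favour the better spreader.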